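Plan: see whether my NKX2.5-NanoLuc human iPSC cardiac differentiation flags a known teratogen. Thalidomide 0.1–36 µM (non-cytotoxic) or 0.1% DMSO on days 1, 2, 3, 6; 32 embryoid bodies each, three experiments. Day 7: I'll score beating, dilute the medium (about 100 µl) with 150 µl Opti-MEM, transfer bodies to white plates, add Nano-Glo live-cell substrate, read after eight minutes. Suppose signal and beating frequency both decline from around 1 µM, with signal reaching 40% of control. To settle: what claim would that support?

The obvious reading is that thalidomide impairs cardiac differentiation at concentrations that don't kill the cells. Since I dilute the medium without washing, could leftover drug simply be inhibiting NanoLuc? It would have to be a potent inhibitor. The last dose goes in a day before reading, thalidomide hydrolyses in medium over hours, and the Opti-MEM dilutes what remains 2.5-fold, so a 1 µM well should hold well under 0.4 µM intact drug. More decisively, I score beating before adding any substrate, and it falls over the same concentrations. Inhibiting a luciferase cannot make embryoid bodies beat less.

The straightforward reading therefore holds. If the three experiments agree, I can claim that the assay flags thalidomide as disrupting human iPSC cardiac differentiation from around 1 µM, at non-cytotoxic concentrations, with NKX2.5 reporter signal falling to 40% of the DMSO control and beating declining alongside it.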